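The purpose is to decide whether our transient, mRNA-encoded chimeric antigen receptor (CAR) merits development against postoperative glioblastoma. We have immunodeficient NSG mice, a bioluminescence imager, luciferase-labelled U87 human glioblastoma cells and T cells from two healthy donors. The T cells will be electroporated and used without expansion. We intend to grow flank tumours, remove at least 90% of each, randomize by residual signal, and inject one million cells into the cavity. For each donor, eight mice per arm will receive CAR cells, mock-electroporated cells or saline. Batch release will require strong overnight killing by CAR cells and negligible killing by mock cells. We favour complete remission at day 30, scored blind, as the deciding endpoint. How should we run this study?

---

The CAR mRNA will decay and dilute within about a week, but the cells carrying it can survive much longer in NSG mice, and they keep their own T cell receptors. U87 expresses HLA class I and is unrelated to the donors. Typically a few percent of T cells recognize mismatched HLA, so a million cells could place tens of thousands of tumour-reactive cells beside a small remnant. With several weeks to multiply, they could clear it in both T cell arms.

Would the release test catch that? Overnight killing measures immediate activity, whereas a minority population needs days to expand. Mock cells could therefore pass and still produce remissions by day 30. The mock arm would reveal this against saline, but would not rescue the comparison. If five of eight mock mice clear, even eight of eight CAR mice gives a two-sided Fisher probability of 0.2, and a useful receptor could be abandoned.

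Surgery can itself cure some mice, and it disturbs the blood supply that delivers luciferin. Both effects apply across randomized arms, and saline measures them, so I accept those. Human T cells can also attack mouse tissues, but one million given locally is unlikely to cause serious graft-versus-host disease within thirty days.

Only the response against the tumour's HLA seriously threatens the decision. I cannot say it will occur with these donors, but it is plausible enough that I would not stake the programme on a late yes-or-no outcome. Timing helps, since CAR killing should be strongest in the first few days, before much expansion.

I would keep the arms, randomization and blinding, but make the deciding endpoint the change in bioluminescence from postoperative baseline over the first week, imaging around days two, four and seven and comparing CAR with mock within each donor. Keep day 30 remission as a secondary measure of durability, and if mock mice also clear, read that result as uninformative about the CAR.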